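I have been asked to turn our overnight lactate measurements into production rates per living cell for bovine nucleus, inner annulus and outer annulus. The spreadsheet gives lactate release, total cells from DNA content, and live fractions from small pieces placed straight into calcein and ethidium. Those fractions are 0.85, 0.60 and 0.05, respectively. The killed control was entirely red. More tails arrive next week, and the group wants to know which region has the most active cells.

The rate is lactate/(time × total cells × live fraction), so that 0.05 could decide the ranking. I cannot trust it yet. Calcein AM can fail to label living cells in dense outer annulus, even when cut small, while ethidium goes on labeling the dead. If the true fraction were 0.9, I would overstate the rate eighteenfold. An all-red killed control says nothing about missed live cells.

I will repeat the incubation, adding a just-dissected control for each region. After collecting medium for lactate and reserving tissue for DNA, I will treat 3–5 mm pieces with Collagenase P (1 mg/mL, serum-free high-glucose DMEM, 37°C, 1 hour). Next comes an hour in darkness at 37°C in serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1, then two washes and immediate confocal imaging. At least three fields clear of cut edges will give green/(green + red).

I will calculate rates only if every fresh region tops about 0.85 and killed tissue approaches zero. This preparation has had little testing, so I will also check whether digestion lowers red counts in killed pieces.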